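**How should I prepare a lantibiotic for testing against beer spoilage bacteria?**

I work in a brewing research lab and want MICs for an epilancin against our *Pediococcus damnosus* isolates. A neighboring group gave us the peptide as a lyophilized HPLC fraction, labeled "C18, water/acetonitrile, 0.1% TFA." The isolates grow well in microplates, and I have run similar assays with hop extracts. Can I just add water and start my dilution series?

Powders like yours form when a cationic peptide dries from TFA-containing solvent. Free acid leaves, but trifluoroacetate stays bound. It can inflate epilancin MICs without directly affecting bacteria, so a solvent control won't expose it.

First dissolve the powder in 2 mM HCl (around 3 mL per mg), freeze it and lyophilize overnight. Do this at least three times. Then add sterile water and measure the concentration before diluting.

The evidence is limited to epilancin 15X, so keep some untreated powder and test it alongside on your isolates, with replicates at matching molarity.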